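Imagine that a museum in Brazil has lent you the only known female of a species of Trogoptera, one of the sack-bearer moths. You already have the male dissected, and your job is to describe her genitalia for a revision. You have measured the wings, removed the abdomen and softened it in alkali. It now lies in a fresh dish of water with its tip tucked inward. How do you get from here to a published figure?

Your hand wants the brush, but reach for the camera. Beside her papillae anales there may be pouches of loose setae, apparently received from a male. They look like dirt, and simply drawing out the segments can push most of them into the dish. Clean, extend and then photograph, and you may faithfully illustrate a nearly empty pouch that arrived full.

So look while the tip is still tucked in. Before any brushing or rinsing, make submerged focus stacks, ventral and dorsal, good enough for the paper. Note how full each side is, and say whose left you mean. Now stroke slowly rearward under the microscope, catching what escapes in one labeled vial per side. Take the same pictures again. Cleaning and staining come afterward.

Next, compare those setae with the male's deciduous ones and with her own, keeping his instruments away from her dish. Do length, thickness and shape agree? Are there sockets suggesting she grew them? A match with his suggests transfer, though it leaves function unexplained.

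We have very little evidence on how often extension empties pouches. Check your two sets of pictures, and print both if anything changed.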